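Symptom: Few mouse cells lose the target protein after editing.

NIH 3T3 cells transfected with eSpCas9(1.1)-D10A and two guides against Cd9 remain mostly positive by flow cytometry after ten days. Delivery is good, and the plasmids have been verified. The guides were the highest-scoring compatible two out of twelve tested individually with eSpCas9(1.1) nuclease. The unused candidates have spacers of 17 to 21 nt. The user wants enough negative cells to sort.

Likely cause: The best pair may include a rejected guide. Guides that are weak with a high-specificity nuclease, including extended and truncated ones, can perform well in pairs with its D10A nickase. The reason is unsettled. Poor RuvC cutting may stop mattering when only HNH is needed, or a strong partner may make up for a weak one.

Remedy: Repeat the selection using pairs and the nickase itself.

1. Restore all twelve candidates. This matters most, because the screen cannot find a guide already excluded for its nuclease score or length.
2. Write down every opposite-strand, PAM-out combination spaced up to roughly 100 bp apart. Give each guide several partners where possible.
3. Transfect each combination with eSpCas9(1.1)-D10A in three independent replicates. Include the current pair, a non-targeting control and each guide alone, holding total DNA constant. Single nicks should cause little knockout, so do not rank guides from those wells.
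4. Record the transfected fraction near day 3 and the CD9-negative fraction near day 10.
5. For each well, subtract the non-targeting background from the negative fraction and divide by the transfected fraction.
6. Rank the pairs, treating differences within replicate variation as ties. Retire a guide only when every pair containing it is clearly beaten.
7. Retest the leaders and sequence amplicons covering both nicks. Expect mainly deletions, which may bridge close nicks or gather at one of two distant nicks. Choose the best reproducible pair, using predicted off-targets to break ties.

If all pairs remain weak: Try ordinary D10A or Sniper-Cas9-D10A before designing new spacers. Sniper tolerates truncated guides better but is less specific.

Limits: Support comes from plasmid transfections at a few targets, so the gain in mouse cells cannot be predicted. Two inactive guides may stay inactive together, and guides with a mismatched 5′ G must prove themselves in your pairs.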